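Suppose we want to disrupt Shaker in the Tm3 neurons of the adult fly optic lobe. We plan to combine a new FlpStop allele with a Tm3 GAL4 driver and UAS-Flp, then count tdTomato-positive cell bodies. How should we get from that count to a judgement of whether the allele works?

Pilot this allele in Tm3 with an independent UAS-GFP, and try a broad driver before rejecting it. The reason follows from how a cell turns red. GAL4 must supply Flp, Flp must invert the cassette, and the reporter must be expressed from inside the host gene. For cells marked green by the driver:

Red fraction = fraction inverted × fraction of inverted cells showing tdTomato.

A high product requires both factors to be high, but zero cannot identify which failed. The product also depends on the pairing. Gad1 and VGlut alleles label no adult Mi1 neurons, yet label many neurons with a pan-neuronal driver. Shaker in Tm3 therefore needs its own measurement.

Count red among green in several brains, alongside a no-Flp control. If most are red and the control is dark, proceed. If few are, cross the allele to nSyb-GAL4 with UAS-Flp, staining 5–7 days after eclosion, and test your driver with an allele known to label Tm3. Keep the stock if nSyb gives red neurons. Otherwise, check the cassette by PCR before deciding.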